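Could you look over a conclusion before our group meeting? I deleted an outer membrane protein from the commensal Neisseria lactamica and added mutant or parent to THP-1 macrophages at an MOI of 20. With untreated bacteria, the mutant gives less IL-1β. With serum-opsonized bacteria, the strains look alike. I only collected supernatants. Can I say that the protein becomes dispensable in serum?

For now, say that opsonized strains induced similar release at equal input and that the protein's contribution there is unresolved. Serum might push more mutant into the cells, making up for a weaker stimulus. It might instead alter signaling and reduce the parent's response. Your pattern cannot distinguish these possibilities.

I would set up eight conditions, crossing the two strains with serum or no serum and with cytochalasin D or vehicle. Plate each inoculum. Spin the bacteria down, give them half an hour, and kill those outside with an hour of antibiotic validated against both strains. Wash and lyse one set of wells, then express recovered colonies as a percentage of input. This measures uptake and checks that the drug blocked it. Keep another set in antibiotic for later cytokine and survival measurements.

If opsonized mutant is more abundant inside and blocking entry reduces IL-1β, masking is supported. If a verified block changes nothing, look beyond uptake. Dependence on ingestion varies among organisms and cell models, so you need this control in your own system.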